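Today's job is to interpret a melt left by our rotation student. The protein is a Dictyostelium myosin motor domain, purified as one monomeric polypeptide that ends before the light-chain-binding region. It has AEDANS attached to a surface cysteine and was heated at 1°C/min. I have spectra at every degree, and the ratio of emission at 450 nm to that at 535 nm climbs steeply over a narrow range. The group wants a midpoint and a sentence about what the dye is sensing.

Could something be coming off? That matters when the dye rides on a detachable subunit, such as an essential light chain, which can be bluer on its own than in the complex. I would then need the free subunit's spectrum. Here, though, the dye is covalently attached to the only chain present, so there is no partner to leave. The ordinary reading holds. I will normalize the ratio, fit a sigmoid and quote the midpoint with the heating rate, reporting that the dye's surroundings probably become less polar as the protein denatures.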